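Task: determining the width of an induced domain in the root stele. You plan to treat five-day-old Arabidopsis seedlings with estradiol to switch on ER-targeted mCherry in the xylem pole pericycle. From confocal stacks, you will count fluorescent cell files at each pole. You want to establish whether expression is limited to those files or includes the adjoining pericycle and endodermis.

Watch for dim red neighbors with filled nuclei. One inducible ER-mCherry cassette produces this nuclear and cytoplasmic halo around the xylem pole pericycle, so counting every red file risks overstating the width. Movement of free mCherry is a likely but untested cause.

To set the boundary, use ER-targeted CFP driven by the same promoter, and induce with 10 μM β-estradiol for 24 hours. CFP is detected only in source cells, although its sensitivity may differ from mCherry's. Choose a line with obvious CFP, because some induce only mCherry detectably. Image wild type at the same settings and treat matching signal as background. Meristem autofluorescence can conceal faint CFP.

If you must keep mCherry, take thin sections through nuclei at increasing distances from the pole, exposing for dim cells. Exclude those matching wild type. Accept a clear ER network or perinuclear ring even with some nuclear signal, allowing for protein inherited through division. Leave purely diffuse cells unassigned, as very weak expression remains possible.

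With either reporter, include only files with clear ER signal in the width.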